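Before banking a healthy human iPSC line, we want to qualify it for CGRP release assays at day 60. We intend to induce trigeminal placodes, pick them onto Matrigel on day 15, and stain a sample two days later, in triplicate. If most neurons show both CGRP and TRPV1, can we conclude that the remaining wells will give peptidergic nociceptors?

You would be checking identity just after changing the cells' surroundings. Where neighbours sustain a fate, its markers can linger after they are removed, so an early test reports the past more reliably than the future.

Picked placodes do stain early for both markers, but then lose CGRP and become non-peptidergic. The flat cells that you'd discard probably provide the sustaining signal. Your test would pass wells destined to fail, and you might later reject a good line.

Keep those cells by replating the whole culture, which yields neurons that release CGRP to inflammatory soup. Dissociate it gently with Accutase on day 15, and seed 200,000 cells/cm² on Matrigel with 2 µM forskolin. Qualify the line at day 55 or later, by CGRP and neuronal co-staining and by release after 24 hours of soup relative to vehicle.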